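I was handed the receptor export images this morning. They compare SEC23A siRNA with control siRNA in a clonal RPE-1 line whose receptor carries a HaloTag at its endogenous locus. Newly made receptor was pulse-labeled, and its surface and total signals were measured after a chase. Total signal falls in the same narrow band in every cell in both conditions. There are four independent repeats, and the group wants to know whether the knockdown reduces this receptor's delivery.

Rushing to split these cells by brightness would give me classes that mostly reflect noise. Splitting matters when cargo expression varies widely, because SEC23B probably covers modest loads and pooling hides a defect in heavily loaded cells. My cells all carry about the same load, so I will pool them as usual. For each repeat, I will calculate R as the knockdown median of background-corrected surface/total divided by the control median, report 100 × (1 − R), and test log R against zero across repeats. My conclusion will apply to this receptor at its native level.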